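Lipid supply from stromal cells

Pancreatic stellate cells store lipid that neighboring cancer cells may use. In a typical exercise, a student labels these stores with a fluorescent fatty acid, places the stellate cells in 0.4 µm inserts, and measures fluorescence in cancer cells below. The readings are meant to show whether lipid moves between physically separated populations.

Relying on inserts alone is customary, yet it can underestimate transfer because large lipid carriers may not cross the pores. Always include unfiltered conditioned medium from an equivalent number of washed donors. Harvest it after roughly 24 dye-free hours, pellet the cells at 300 × g for five minutes, and give recipients the fresh, donor-free liquid with its floating layer. Labeling by this route alone indicates contact-independent transfer, possibly in large vesicles or droplets. That interpretation rests on little direct evidence and should be checked by isolating and imaging the carriers.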